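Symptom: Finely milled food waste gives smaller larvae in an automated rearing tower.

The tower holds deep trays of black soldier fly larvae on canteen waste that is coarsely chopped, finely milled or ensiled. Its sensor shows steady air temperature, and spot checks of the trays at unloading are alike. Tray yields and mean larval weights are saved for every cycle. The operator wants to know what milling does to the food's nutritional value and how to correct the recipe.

Most operators would first add protein or send the feed for analysis. Neither reveals whether the trays overheated. Processing changes microbial activity and airflow through the waste, so one preparation may heat early and another late. Trays can be 20 °C or more apart partway through a cycle and agree at unloading, while the air sensor shows nothing unusual.

1. Before altering the recipe, bury a probe in the middle of each tray and read it at least daily from loading onwards. This is the essential check. Include several trays per preparation.

2. On the same rounds, take pH and a temperature near the wall. Note where the larvae have collected, as they may be avoiding the middle.

3. Weigh some larvae from every tray daily. Their percentage growth per day is 100 × ln(today's mean weight / yesterday's mean weight).

4. Chart growth, pH and temperature together. Compare how high the peaks go, when they come and how long they last. Test preparation by time, treating trays as repeatedly measured units.

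5. Look for stalled growth during or following hot spells, and count live larvae at unloading. Compare time above several temperatures, because published lethal limits of about 37–44 °C refer to ambient conditions and cannot be applied directly to the core.

6. If the traces stay close all cycle, move on to investigating the feed. If they separate, record the shortfall as an effect of the preparation together with the conditions it produces. When only the milled waste gets hot, statistical adjustment cannot dependably untangle the two.

7. Run every preparation both cooled and uncooled, with identical ration, moisture and stocking, and check that the cooled traces overlap. If the milled group gains ground, heat is implicated. Direct evidence on how much weight overheating costs is thin, which makes this check worthwhile.

Past cycles remain ambiguous because their earlier tray temperatures are unknown. They still show which preparation yields most in this tower, although a different depth or airflow could change that.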